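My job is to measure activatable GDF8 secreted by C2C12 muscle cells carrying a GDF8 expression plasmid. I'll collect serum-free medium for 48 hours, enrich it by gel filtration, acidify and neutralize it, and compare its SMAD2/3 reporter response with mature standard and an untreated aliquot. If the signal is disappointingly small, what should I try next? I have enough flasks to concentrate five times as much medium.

I'd be scaling up a mixture while measuring it with something that recognizes several related molecules. A sum like that overstates any one member, especially a minor one, and concentrating everything leaves the proportions unchanged. It reminds me of the blood protein ANGPTL3: ordinary antibody assays count its apparently inactive single chains along with the active three-chain form, exaggerating the active pool.

My reporter sees TGFβ and activins as well as GDF8. Partly purified HEK293T medium can acquire unrelated activity on acidification, possibly from latent TGFβ, and I should suspect muscle cell medium too. A stronger signal could then look like a rescue while containing little GDF8. It could even need acid, follow dose and sit comfortably within my standards.

So my next experiment will be paired wells, with and without the GDF8/GDF11 blocker GASP1 at 100 nM, below saturation. I'll convert to GDF8 equivalents first and keep only the difference. An identically purified, acidified empty-vector preparation gets the same pairs, since muscle cells can make their own GDF8; the resistant signals should agree. I'll also try activation by the tolloid protease TLL2, transfected into the reporter cells the day before. If background dominates, I'll purify further before quantifying.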